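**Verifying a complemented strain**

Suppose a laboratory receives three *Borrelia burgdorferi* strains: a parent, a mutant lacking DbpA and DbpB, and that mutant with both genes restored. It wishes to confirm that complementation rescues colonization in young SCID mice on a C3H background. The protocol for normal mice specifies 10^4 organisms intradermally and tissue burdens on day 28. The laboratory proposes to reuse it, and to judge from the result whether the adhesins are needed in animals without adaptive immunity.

Rescue can be demonstrated only under conditions in which the mutant has a visible defect. In normal mice, 10^4 organisms provide those conditions, and the mutant remains far below its parent in the inoculation site, bladder and ear on day 28. The same dose may fail in SCID mice. There the mutant reaches parental burdens at approximately 10^4 but falls short at approximately 10^3, a pattern that is still anecdotal and worth verifying locally.

If all three strains tie, the complemented strain will resemble the parent whether or not its restored genes work. The tie also invites the mistaken conclusion that the adhesins matter only against adaptive immunity. In fact, functional DbpA improves colonization in SCID mice given 10^3 organisms, and a version unable to bind does not.

Why a larger inoculum would hide the defect is unsettled. A weak colonizer might catch up as burdens approach a ceiling, and adaptive immunity might also help clear it from normal mice. The procedure is useful under either explanation.

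1. Inoculate small groups of SCID mice with the parent or mutant at 10^4 and 10^3, keeping age and route constant.
2. On day 28, measure burdens in the inoculation site, bladder and ear.
3. Identify the doses at which the parent infects reliably and the mutant is clearly reduced.
4. Run all three strains together at one such dose. Rescue means that the complemented strain exceeds the mutant and approaches the parent.
5. If normal mice are included for comparison, give them that dose as well.

The pilot determines the choice. Separation at both doses justifies the existing protocol, while separation at 10^3 alone calls for 10^3. With no separation, move toward the parent's infectious threshold, and withhold judgment on both rescue and immune evasion until that has been tried.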